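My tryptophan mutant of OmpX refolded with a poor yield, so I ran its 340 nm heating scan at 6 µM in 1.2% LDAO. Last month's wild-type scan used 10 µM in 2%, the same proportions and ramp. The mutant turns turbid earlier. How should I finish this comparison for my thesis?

Rescan wild type at 6 µM and 1.2% LDAO on that ramp. Equal proportions do not ensure comparability: raising both concentrations can lift the midpoint, apparently because detergent's protection outweighs the extra protein, even with micelles in great excess.

Also run two wild-type series, one spanning fivefold in protein at 1.2% LDAO, the other spanning eightfold in both at your present ratio. The first may trend downward and the second upward, so either alone could mislead. Support comes from just one barrel variant, so measure your own shifts before blaming the mutation.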